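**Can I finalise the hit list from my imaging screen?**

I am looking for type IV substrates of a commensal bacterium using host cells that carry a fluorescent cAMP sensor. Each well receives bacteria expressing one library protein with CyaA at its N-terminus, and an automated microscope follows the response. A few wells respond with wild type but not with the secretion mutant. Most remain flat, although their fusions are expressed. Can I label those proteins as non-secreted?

Those wells are inconclusive until you have screened a matching library with CyaA at the C-terminus. A live sensor changes how you see cAMP, but the fusion still has to pass through the secretion machinery. Some substrates do so efficiently only with the reporter behind them, despite the general rule about C-terminal signals. Longer exposures cannot reveal a protein that never arrived.

Reclone the candidates without their stop codons, upstream of cyaA, retaining the promoter and backbone. Reproducible, controlled hits can stand. Their silent homologues need recloning, because even proteins with the same domain can require different ends.

Confirm expression and image both versions with wild type and mutant. Put bacteria-free wells, CyaA alone and a known substrate on each plate. The first two define background, and the third must show secretion dependence on your microscope.

Call a hit when either version repeatedly clears background and loses signal in the mutant. Reserve "translocation not detected" for two expressed, negative versions, stating your imaging window. Evidence is too sparse to predict how many hits you will gain.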